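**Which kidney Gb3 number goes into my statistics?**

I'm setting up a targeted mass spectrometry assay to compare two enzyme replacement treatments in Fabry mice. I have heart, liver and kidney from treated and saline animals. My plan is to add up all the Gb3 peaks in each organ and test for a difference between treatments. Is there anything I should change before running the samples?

**Accepted answer**

Your plan is fine for heart and liver. For kidney, make non-hydroxylated Gb3 your endpoint. That organ also accumulates forms carrying one or two additional hydroxyls on the ceramide, and infused enzyme hardly shifts them. Expect about half your total to stay put, which can make a twofold advantage look like a few percentage points.

Write transitions for all three classes, spanning roughly C16 to C26 with unsaturated chains included. Each added hydroxyl contributes 15.9949 Da. Settle the assignments on pooled control and treated extracts first. Then scale peaks to internal standard and protein, and calculate three class sums for every mouse.

Take logs of the non-hydroxylated sums, find the difference between treatment means and its confidence interval, and exponentiate. Alongside that ratio, show each class and the total as a percentage of saline, so nobody assumes the kidney is cleared.

This rests on limited work in males, so see whether your hydroxylated classes really hold steady. Also, leftover Gb3 alone doesn't prove poor delivery, because those forms might simply be hydrolyzed poorly.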